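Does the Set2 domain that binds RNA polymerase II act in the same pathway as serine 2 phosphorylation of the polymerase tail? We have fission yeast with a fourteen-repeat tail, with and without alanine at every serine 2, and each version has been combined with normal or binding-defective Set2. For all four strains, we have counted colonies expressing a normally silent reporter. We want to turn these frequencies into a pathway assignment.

Each frequency depends on site, partner and tail length. With negligible background, independent defects with frequencies a and b spare (1 − a)(1 − b) of colonies, so a + b − ab are affected. One shared route predicts about max(a, b). But all four strains also lack native repeats. If length buffers only the combined defect, shortening leaves the control and singles unchanged while inflating the double, mimicking separate pathways. How often this happens is unknown. Therefore, rebuild the substitution throughout a native-length tail at the endogenous locus, remeasure all four genotypes, and assign pathways from those.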